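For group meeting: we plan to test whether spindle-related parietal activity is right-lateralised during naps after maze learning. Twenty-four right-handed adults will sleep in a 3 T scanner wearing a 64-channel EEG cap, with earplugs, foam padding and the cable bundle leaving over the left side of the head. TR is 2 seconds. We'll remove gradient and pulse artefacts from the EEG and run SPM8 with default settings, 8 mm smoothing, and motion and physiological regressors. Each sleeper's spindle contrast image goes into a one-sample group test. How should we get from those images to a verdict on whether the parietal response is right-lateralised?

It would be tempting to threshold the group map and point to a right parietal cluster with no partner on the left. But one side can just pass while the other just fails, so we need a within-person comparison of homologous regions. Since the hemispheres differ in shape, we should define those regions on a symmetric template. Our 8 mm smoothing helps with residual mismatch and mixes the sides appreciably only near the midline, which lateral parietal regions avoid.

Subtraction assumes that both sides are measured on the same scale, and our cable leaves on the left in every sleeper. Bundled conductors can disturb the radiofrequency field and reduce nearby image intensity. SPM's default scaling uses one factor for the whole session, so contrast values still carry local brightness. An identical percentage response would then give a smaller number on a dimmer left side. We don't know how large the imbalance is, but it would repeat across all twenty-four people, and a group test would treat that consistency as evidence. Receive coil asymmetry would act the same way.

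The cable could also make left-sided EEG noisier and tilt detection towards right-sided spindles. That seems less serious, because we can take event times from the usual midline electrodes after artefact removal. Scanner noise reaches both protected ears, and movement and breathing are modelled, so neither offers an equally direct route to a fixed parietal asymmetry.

Before extracting anything, we need to know whether left parietal cortex was analysed at all. SPM's default mask drops voxels that fall below 80% of the global mean, and one sleeper's loss removes them from the group test. Cable shading could thus leave a hole that resembles an inactive hemisphere, and no arithmetic on existing contrasts would fill it.

We will inspect every mask and mean image for parietal coverage. Where dim but usable cortex was excluded, we will lower the intensity threshold, supply an explicit brain mask and refit. Once both regions are covered, we will test right minus left in percentage signal change, calling a reliably positive difference right-lateralised. If the left signal is beyond recovery, we will report lateralisation as not assessable.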